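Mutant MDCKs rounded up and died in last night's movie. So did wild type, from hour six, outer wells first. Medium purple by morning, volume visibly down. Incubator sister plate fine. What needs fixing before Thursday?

Fix the stage chamber's CO2 supply and humidity. Purple medium means CO2 was lost, and falling volume with outer wells dying first means evaporation. With wild type dying too and the sister plate healthy, this run says nothing about the mutant.

One fault could cause both, so look first for an unseated chamber lid, an open port or disconnected tubing. Then check that the cylinder has gas, that 5% CO2 actually reaches the chamber, and that the humidifier is full, warm and bubbling. Use the recommended flow, since too much dries the plate. Fill the outer wells and any reservoirs with sterile water, and put cells in the inner wells with generous medium.

Before Thursday, run a spare plate overnight with the same settings, weighing it before and after. The medium should stay red-orange and lose no more than a few percent of its volume. Probe one well for 37 °C, since overheating speeds drying. Include imaged and unimaged wild-type wells, and reduce the light only if the imaged ones alone suffer.

If the gas can't be fixed in time, use L-15 with your usual serum and the CO2 off, then seal the plate or overlay with mineral oil. Adding HEPES to ordinary bicarbonate medium is less reliable overnight.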